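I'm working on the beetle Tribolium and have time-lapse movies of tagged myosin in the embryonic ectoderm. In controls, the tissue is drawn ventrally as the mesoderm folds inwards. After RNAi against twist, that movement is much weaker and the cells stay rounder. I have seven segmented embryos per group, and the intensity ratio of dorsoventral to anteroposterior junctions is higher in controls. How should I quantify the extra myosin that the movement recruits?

First find out whether there is any extra. The ventral movement could rotate junctions that are already bright into your dorsoventral class, lifting the ratio by geometry alone. Your rounder RNAi cells show that the groups do differ in shape.

Align the movies to extension onset and confirm comparable reporter levels. Within each cell and frame, regress mean junction intensity on cos2θ and sin2θ with an intercept, taking θ from the anteroposterior axis. Call the two slopes a and b. That cell's polarity strength is A = √(a² + b²), whichever way it faces. Average these amplitudes per embryo. Do not average the slopes first, or disordered cells will cancel.

Compare the time courses of A and dA/dt, with confidence intervals. Then make a separate plot of |δ|, where δ = ½·atan2(−b, −a) is the tilt from dorsoventral. Higher or faster-rising A in controls supports recruitment. Similar A with smaller tilts supports alignment.

The literature is divided, and beetles may differ from flies, so also check whether junctions being stretched brighten faster than equivalent RNAi junctions.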